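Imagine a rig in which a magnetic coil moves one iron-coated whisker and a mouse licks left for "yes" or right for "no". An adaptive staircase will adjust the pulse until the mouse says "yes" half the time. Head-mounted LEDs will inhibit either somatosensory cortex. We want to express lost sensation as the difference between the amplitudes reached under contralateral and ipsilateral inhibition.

That difference would count changed willingness to say "yes" as lost sensation. With amplitude a, gain g, criterion c and cumulative normal Φ, P(yes) = Φ(ga − c), so the staircase finds c/g. Contralateral silencing effectively raises c, ipsilateral silencing lowers it, and bilateral silencing largely cancels the bias.

Setting a = 0 isolates c. Since labs report differing results, add stimulus-free trials and compare each side with interleaved LED-off trials. If ipsilateral reports shift, abandon that baseline, inhibit both cortices and test whether the bias cancels.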